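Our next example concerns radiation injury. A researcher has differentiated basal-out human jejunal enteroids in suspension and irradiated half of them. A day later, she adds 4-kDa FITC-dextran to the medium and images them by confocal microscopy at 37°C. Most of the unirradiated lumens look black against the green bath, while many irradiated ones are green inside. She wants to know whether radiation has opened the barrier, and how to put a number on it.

Before interpreting a bright lumen, ask how the probe could have got there. With Lucifer yellow, enteroids like these can fill themselves, probably through the apical pump BCRP, and you would then preload them and measure retention. That behavior has thin support and differs among laboratories, so you would check for it in your own line.

But she used 4-kilodalton dextran, which that pump does not carry. Its main route into the lumen is through gaps in the epithelium, and her dark controls fit that expectation. She can go ahead with ordinary exclusion scoring.

First, she confirms polarity with an actin or ZO-1 stain. She counts the small, round, thin-walled structures separately, because they may never have formed a mature barrier.

Second, she gives both groups the same dextran concentration in calcium-containing medium. She images around forty enteroids per group at matched times, say up to ninety minutes, with identical settings and no saturated pixels.

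Third, she takes a section through the center of each enteroid and divides the luminal intensity by that of the adjacent bath. A tight enteroid gives a ratio near zero, and a leaky one climbs toward one.

Fourth, she makes a positive control by adding more EDTA than there are divalent cations in the medium. About thirty minutes later, previously dark lumens should be filling.

Finally, she chooses a cutoff between the untreated and EDTA controls and reports the fraction of enteroids above it, repeating the comparison in independent cultures. If that fraction is consistently higher after irradiation, she can conclude that the barrier has become leakier.

She should state the probe size with her conclusion. Dextran is fairly large and can miss small defects, so a black lumen shows only that the epithelium excludes molecules of that size.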